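A cell biologist would naturally assume that a normal extract means normal signalling. Yet kidney cells missing Rac1 overactivate the contraction regulator RhoA just before division, and cells at other stages dilute that excess out of sight.

A lipid analyst might likewise trust total Gb3, the material stored in Fabry disease. In mouse kidney, however, therapy barely touches its hydroxylated forms, so including them narrows the apparent gap between treatments. Both totals lump responders with nonresponders.

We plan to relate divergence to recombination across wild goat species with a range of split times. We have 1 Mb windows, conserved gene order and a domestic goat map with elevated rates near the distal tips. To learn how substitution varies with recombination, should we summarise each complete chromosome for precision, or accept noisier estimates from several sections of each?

Greater precision is little help if it comes from merging groups with different trends, since each obscures the others. Interior windows correspond to the predivision cells or treatable lipid. The tips, though, may be more than passive background: if they diverge faster, they could change the sign and suggest that recombination accompanies faster substitution everywhere.

In great apes, excluding the ends can convert a positive, growing covariance into an increasingly negative one. Support is inconsistent across labs and may not extend to goats, so use sections and check.

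1. Plot divergence along each chromosome at increasing split depths.
2. If the fast regions are terminal, analyse the middle half separately and vary its limits. If they lie elsewhere, do not trim the ends.
3. Report interior and complete-chromosome covariances side by side against split time.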